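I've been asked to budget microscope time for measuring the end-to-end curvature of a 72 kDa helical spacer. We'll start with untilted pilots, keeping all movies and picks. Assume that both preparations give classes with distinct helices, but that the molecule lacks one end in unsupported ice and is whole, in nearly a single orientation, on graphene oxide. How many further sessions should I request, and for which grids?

The usual fear is that 72 kDa is too small to align, but distinct helices would dispose of that. What bothers me is estimating a usable yield from the typical particle. Averages follow the majority, so a useful subpopulation can look like a yield of zero. If whole spacers are buried among the shortened ones, I could spend the allocation on tilting when untilted ice offers the missing directions with better signal.

I need a count before I book. Starting from every unsupported pick, I'll remove the dominant partial classes and rerun 2D classification with more classes until nothing new and complete turns up. I'll count only classes with secondary structure and both ends, rather than trust a 3D split. This approach rests on one protein, so I can't borrow its yield or assume that my views will complement graphene oxide.

If they do, I'll merge the intact sets, then divide the number of particles still needed by the intact yield per micrograph. Dividing that by micrographs per session gives my request, for untilted holey gold grids in the thinnest ice that holds particles. If they don't, I'll request one trial at 30–35°, with further sessions conditional on new views and a better map.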